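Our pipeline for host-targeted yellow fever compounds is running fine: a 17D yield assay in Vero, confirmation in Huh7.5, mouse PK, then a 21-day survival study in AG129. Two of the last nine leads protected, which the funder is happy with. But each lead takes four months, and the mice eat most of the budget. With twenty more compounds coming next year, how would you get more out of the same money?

I'd put a short viral load study ahead of the survival study and test several compounds at once against shared controls. Seven of nine leads went through your most expensive step and failed, so the savings lie in dropping those earlier.

Start with the nine you already have. Check whether free trough concentration relative to EC90, early viremia in banked sera, or early weight loss separated the two protectors from the rest. Nine is too few for firm cutoffs, but enough to suggest a filter. Then I'd run next year's compounds like this:

- Confirm activity in mouse cells, since a host target may differ between species. Include interferon-competent human cells too, because Vero, Huh7.5 and AG129 all have interferon defects and can undervalue compounds that need that pathway. That need is less likely in Vero hits, but you can check by using both AG129 and wild-type macrophages as your mouse cells, provided 17D grows well enough in each. If a compound works only in wild-type cells, an AG129 failure would be inconclusive, so hold it for an interferon-competent model and confirm the cause with receptor blockade.
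- Check microsomal stability and protein binding, then run PK by serial tail sampling in three ordinary mice. Favor compounds whose free levels stay near or above the EC90 at a tolerated dose.
- Test four or five compounds together in AG129, with five or six mice each and shared vehicle and positive controls. Measure serum and tissue viral RNA at the early peak, usually within the first week, and advance those giving roughly a tenfold drop.
- Reserve survival studies for the best four or five, again sharing controls. If your protocol allows, bleed the screening mice and keep only promising groups and controls through day 21, which saves buying a second cohort.

Before relying on the short study, run your two protectors and two failures through it. If it doesn't separate them, perhaps because protection comes from reduced inflammation or an effect in the brain, keep survival as the endpoint and rely on the PK filter and batching. Sharing one vehicle group among four compounds alone cuts eight groups to five.

If the mice are purchased, also price an in-house colony, as twenty compounds in scheduled batches may justify one.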